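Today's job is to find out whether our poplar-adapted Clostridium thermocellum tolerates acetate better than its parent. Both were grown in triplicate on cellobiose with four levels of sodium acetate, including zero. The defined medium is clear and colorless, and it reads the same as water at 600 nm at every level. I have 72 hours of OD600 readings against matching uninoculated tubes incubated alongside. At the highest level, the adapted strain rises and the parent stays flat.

My first thought is whether that flat line could be hiding anything. In poplar hydrolysate it could, because both wild-type and adapted cells can lighten the liquor while the uninoculated blank stays dark. The lost absorbance offsets the turbidity gained and can even push readings below zero.

But poplar is only part of this strain's history. These tubes hold a medium that reads the same as water, and cells cannot remove more absorbance than the medium has. There is nothing to fade, so the uninoculated tubes are the right blanks and I can use the data as they stand.

1. I will confirm that each reading was paired with the blank for its acetate level and time point.
2. I will look at the acetate-free tubes to make sure both inocula grew, since a poor inoculum would also give a flat line.
3. I will subtract each tube's starting OD from its later readings and plot the three replicates together.
4. I will score growth wherever the rise exceeds the scatter among replicates.
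5. For growing cultures, I will take the slope of the natural log of the original blanked OD against time during exponential growth.
6. I will divide each rate by the same strain's rate without acetate, so that a generally faster strain is not mistaken for a more tolerant one.

If the parent's controls grew normally, I will report that it showed no detectable growth at the highest acetate level within 72 hours. I am keeping the time limit in that sentence because an inhibited culture can start much later. The relative rates will show how the strains compare at the lower levels, and I need no further measurements to write this up.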